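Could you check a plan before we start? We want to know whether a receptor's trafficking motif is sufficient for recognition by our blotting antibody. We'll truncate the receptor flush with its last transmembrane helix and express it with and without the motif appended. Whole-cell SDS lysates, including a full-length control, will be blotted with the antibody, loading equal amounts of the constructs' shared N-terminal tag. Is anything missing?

Unequal expression is the usual objection, but loading by tag signal covers that.

Your cut does resemble those that remove more functions than intended and so put the blame in the wrong place. Ending at the helix can delete a basic residue that probably anchors it, stranding the receptor in the endoplasmic reticulum despite a functional motif. In a trafficking assay, you would restore that residue with and without the motif.

For retention to mislead, however, the readout must depend on where the protein goes. Your lysates dissolve internal membranes along with the surface, and the antibody sees denatured protein from both. The truncations may well be retained, but that won't change whether the motif is recognised. Run the blot with the junction as designed.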